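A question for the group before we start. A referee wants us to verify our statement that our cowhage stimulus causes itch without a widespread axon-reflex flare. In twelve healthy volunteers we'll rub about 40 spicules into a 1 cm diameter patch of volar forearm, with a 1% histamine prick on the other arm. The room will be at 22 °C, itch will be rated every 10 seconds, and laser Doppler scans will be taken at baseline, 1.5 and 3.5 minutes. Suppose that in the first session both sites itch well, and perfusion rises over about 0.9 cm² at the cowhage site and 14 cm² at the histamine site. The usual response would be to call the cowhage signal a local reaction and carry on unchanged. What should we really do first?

We can start with the geometry. A patch 1 cm across covers about 0.8 cm², and a circular response of 0.9 cm² is about 1.07 cm across, so perfusion has risen over essentially the skin we rubbed. The histamine response has a radius of about 2.1 cm, reaching far beyond the prick, as an axon reflex should.

Could we be mismeasuring the small area? Assuming pixels of about 1 mm, an extra pixel all round would bring it to roughly 1.3 cm², still under a tenth of the histamine area. A threshold could hide a very faint halo, but the referee's question concerns a widespread flare, which the same method readily detects on the other arm. That response also makes it hard to argue that 22 °C is too cool or that this volunteer cannot flare.

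Perhaps we delivered too little cowhage. That would matter if the site had barely itched, but it itched well, so we activated the fibers at a dose relevant to our claim. Nor is histamine likely to have interfered, since its flare travels through local nerve branches and cannot reach the opposite arm.

Timing deserves a little more thought, because we stop at 3.5 minutes. Axon-reflex dilation typically begins within tens of seconds of fiber activation and lasts for minutes, while cowhage itch usually peaks in the first couple of minutes. To escape us, a flare would have to vanish unusually fast or start well after the activity supposedly driving it. Nothing here suggests either, and our ratings will show where the scans fall relative to the itch.

We can therefore be quite confident that this is a local reaction, whether from rubbing or from the spicules themselves, with the other eleven volunteers establishing how general it is. We should carry on unchanged.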